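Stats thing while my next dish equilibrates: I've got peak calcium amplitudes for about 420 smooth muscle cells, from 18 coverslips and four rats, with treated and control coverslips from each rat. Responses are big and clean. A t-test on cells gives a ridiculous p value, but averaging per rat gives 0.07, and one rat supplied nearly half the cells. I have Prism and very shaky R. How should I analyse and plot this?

Analyse it with rat as the unit, keeping treated and control paired. You can do this entirely in Prism. The t-test on cells is misleading because cells sharing a coverslip and an animal aren't independent.

Average the cells on each coverslip, then average the coverslips to give one control and one treated value per rat. This also stops your prolific rat dominating. Enter these in a Column table with four rows and two columns. If you expect treatment to scale the response, as is common for amplitudes, choose the ratio paired t-test. Use the ordinary paired test if you expect a constant absolute change. Choose on those grounds before seeing the result. If your 0.07 came from an unpaired test, pairing may change it considerably, because it removes baseline differences between rats. Skip Wilcoxon, which cannot give a two-sided p below 0.125 with four pairs.

A mixed model is a good alternative if coverslip numbers are very uneven. In R, load lmerTest and run summary(lmer(log(peak) ~ treatment + (1|rat) + (1|rat:treatment) + (1|coverslip), data = d)), with one row per cell and a unique ID for each coverslip. With four rats it may report a singular fit, and is unlikely to add much. Prism's nested t-test isn't a substitute, as it ignores your pairing.

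Show the data as a SuperPlot, with cells as small, faint dots coloured by rat and the rat means as large symbols, joined between control and treated. In Prism, the easy version is two adjacent panels, one with the cell scatter and one with a before-after plot. Report the fold change, its 95% confidence interval and the exact p, stating all three sample sizes.

If 0.07 was already paired, report it as suggestive but imprecise. To settle it, plan a follow-up with the number of rats fixed in advance. Around 15 to 25 cells per coverslip is plenty, since extra animals buy far more power than extra cells.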